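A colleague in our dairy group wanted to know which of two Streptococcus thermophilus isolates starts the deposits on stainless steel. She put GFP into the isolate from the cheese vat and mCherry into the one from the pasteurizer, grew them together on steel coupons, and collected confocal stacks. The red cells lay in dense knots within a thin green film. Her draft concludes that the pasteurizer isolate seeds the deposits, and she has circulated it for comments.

Most people would first check that the tagged strains match their parents in growth and crystal violet staining. Passing would not secure this conclusion, because knots and films can hold equal biomass. An mCherry construct can make one clinical isolate of the related S. mutans aggregate yet leave a second unaffected. That rests on little evidence, but her design cannot exclude something similar.

She should put each reporter into each isolate, then grow those four strains and both parents on separate coupons, on three occasions. With a common counterstain in a third channel and five or more stacks per coupon, she can compare form, coverage, knot size and thickness. Any version that consistently strays from its parent beyond replicate scatter is unusable.

If only the red pasteurizer strain fails, she should reverse the colors and set the original mixture aside. If none fails, she should try both assignments. Each 1:1 mixture needs matching single cultures at the same total inoculum. I would hold the draft until the knots appear with acceptable labels.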